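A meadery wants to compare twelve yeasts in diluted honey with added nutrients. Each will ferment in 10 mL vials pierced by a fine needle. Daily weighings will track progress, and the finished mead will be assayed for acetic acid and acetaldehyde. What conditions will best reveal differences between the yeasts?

Lost mass is mostly CO2, so it follows sugar consumption. By-products also respond to oxygen. Shaking increases gas exchange, and less liquid means more air per millilitre, which probably explains why shaken replicates scatter. Thus, in grape must, shaking 5 mL usually lowers acetic acid, while shaking 3 mL sends it and acetaldehyde far beyond wine levels, although average CO2 curves resemble those of larger shaken vessels.

Therefore, ferment 5 mL without shaking. Laboratories disagree and honey may differ, so pilot each setup, keeping whichever minimises within-strain standard deviation divided by mean.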